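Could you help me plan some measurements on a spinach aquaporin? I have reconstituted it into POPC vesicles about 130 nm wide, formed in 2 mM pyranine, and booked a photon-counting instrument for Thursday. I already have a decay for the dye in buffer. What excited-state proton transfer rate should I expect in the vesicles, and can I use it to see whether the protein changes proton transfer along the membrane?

Expect roughly 5 ns⁻¹, about half the bulk rate, probably because even this hydrophilic dye interacts with the lipid. Gel-filter just before measuring, since external dye makes the decay look like bulk water. Fit the protonated form's initial decay with the instrument response included, starting at 5 ns⁻¹ and letting the rate float. Evidence for that value is thin, so measure protein-free vesicles in your buffer and judge the aquaporin against them. For transfer along the membrane, use lipid-tethered pyranine. Trapped dye can miss surface changes despite being slowed.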